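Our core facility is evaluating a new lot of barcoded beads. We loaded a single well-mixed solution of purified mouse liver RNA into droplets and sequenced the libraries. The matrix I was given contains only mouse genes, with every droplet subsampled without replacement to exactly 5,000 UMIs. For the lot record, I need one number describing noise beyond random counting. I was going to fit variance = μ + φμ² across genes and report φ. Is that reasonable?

Endogenous UMI counts from identical RNA are nearly Poisson once droplet totals are accounted for. A fitted φ overstates the remaining noise when it also picks up unequal depth, biological differences or unusually noisy spike-ins. Your droplets have identical totals, share one RNA solution and contribute only endogenous genes, so your fit measures what you intend.

Calculate each gene's mean count μ and variance across droplets. Fit your curve with one shared φ, for example by negative binomial likelihood, and bootstrap the droplets for a confidence interval. Inspect the residuals among well-expressed genes, because they carry most of the information. Fixing the total slightly lowers the variance of any transcript making up a large share of it, so check that a few such genes do not dominate.

Record φ with its interval and the subsampling depth. A value around 0.01 or below would be unsurprising, but evidence is limited and experience differs among labs. Run your previous bead lot the same way before setting an acceptance limit.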